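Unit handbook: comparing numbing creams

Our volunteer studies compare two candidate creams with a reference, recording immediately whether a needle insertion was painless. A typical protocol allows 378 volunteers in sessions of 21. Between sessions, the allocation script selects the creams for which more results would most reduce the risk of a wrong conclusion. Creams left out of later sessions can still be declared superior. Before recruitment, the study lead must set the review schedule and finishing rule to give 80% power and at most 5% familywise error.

1. Simulate the full study without reviews. Revise the size or superiority margin unless both targets are met with type I error to spare, because dropping will use some.

2. Enable dropping, fix the total, and simulate identical creams. Add one session at a time to the first stage until familywise error is at most 5%. Never skip this step, since dropping by expected loss can raise error despite an unchanged total and final rule. The likely but unproven cause is that a dropped cream keeps its lucky early score.

3. Simulate a worthwhile benefit to check power. For both scenarios, log each stage's best decision and best expected gain in the probability of being correct, so that runs can be replayed.

4. Only now try a grid of C/Q, the stage cost divided by the loss from a wrong decision. Stop runs when the gain is at most C/Q. Keep the largest value meeting both targets, as it saves the most volunteers.

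5. Validate with new random seeds, because tuning can exploit simulation noise.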